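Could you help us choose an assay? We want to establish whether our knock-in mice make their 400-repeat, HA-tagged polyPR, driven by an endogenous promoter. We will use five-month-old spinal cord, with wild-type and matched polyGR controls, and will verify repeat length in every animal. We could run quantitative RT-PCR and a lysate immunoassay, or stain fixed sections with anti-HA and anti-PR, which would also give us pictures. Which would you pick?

A shrinking repeat is the usual fear, but your length checks cover that. I am more concerned that the staining option seeks confirmation from two tests with a common way to fail. Such tests can agree whether or not they are right. In flies, RNA interference and somatic CRISPR can both cause sickness although animals born without the gene are healthy, possibly because unrelated artifacts converge on the same symptom.

Your common weakness would push towards a false negative. Both antibodies need enough exposed epitope after fixation, so two blank stains could persuade you to abandon a working line. Long polyPR expressed this way can indeed be invisible to both, while polyGR with the same tag is obvious. It may adopt a shape that antibodies miss, though lower abundance has not been excluded.

Take your first option. Amplify from an upstream exon junction into the tag, so that one primer pair serves both lines and ignores the wild-type allele. For protein, sonicate unfixed cord in RIPA with 2% SDS, clear it at 13,000g for 20 minutes at room temperature, and use a sensitive polyPR sandwich immunoassay. Let wild type define background and the polyGR line test specificity.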